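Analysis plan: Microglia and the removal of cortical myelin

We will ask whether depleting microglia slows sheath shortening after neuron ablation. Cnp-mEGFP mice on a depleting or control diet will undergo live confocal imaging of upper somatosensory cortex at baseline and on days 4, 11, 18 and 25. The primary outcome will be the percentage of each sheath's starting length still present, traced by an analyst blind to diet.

Apparently fragmented sheaths may retain dim connecting membrane that routine confocal scans might miss, so deducting all gaps could exaggerate removal. We will therefore first rescan several pilot sheaths with increased power or averaging. A connection must exceed local background and form a thin strand along the sheath in individual slices. If none emerges, the same sheaths will undergo two-photon imaging, which we will adopt only if it recovers meaningful length. Settings that reveal connections will apply to both groups from baseline. The analyst will count connections as surviving sheath and deduct only signal-free breaks exceeding 1.5 µm.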